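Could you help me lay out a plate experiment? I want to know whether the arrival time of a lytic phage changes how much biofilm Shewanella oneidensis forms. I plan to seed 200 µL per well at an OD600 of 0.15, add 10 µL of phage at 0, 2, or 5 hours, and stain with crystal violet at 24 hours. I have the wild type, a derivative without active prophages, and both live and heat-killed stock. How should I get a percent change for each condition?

Add wells that receive 10 µL of plain medium, and use them as your denominator. Your heat-killed stock may promote biofilm even though it cannot infect. Measured against it, a real increase from live phage could shrink, vanish, or look like a loss, and a real loss would look too large.

1. Give every strain and addition time its own live-stock wells (P), identically diluted heated-stock wells (H), and medium wells (U). The derivative needs all three too, since lacking active prophages does not rule out a response.
2. Read OD600, stain, and calculate blank-corrected means for each independent experiment.
3. Report two treatment effects, 100 × (P − U) / U and 100 × (H − U) / U.
4. Inspect H/U, the factor by which a heated baseline would divide your fold change. Findings differ among labs, so yours may or may not be close to one.

If early addition darkens the stain, do not assume infection failed. Attachment can rise while planktonic cells decline, so consult OD600 and look for dead cells and extracellular DNA by microscopy.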